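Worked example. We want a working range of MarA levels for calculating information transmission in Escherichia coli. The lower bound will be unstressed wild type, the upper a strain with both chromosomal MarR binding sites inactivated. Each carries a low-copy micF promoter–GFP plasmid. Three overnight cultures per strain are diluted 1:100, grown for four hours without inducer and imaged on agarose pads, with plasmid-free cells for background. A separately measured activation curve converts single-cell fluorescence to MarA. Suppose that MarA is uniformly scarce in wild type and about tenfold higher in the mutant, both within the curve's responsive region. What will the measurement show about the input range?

If this work gave a wrong answer despite consistent cultures and clean backgrounds, the likeliest unseen step would be the choice of endpoints. Neither strain experiences chemical stress, so no control shows that they bracket a natural response. However, inducers such as salicylate act largely by relieving MarR repression, and inactivating both binding sites approximates complete relief. Stress could shift MarA somewhat further through altered growth or degradation, while weak induction would use only part of the interval. A twofold error in one endpoint would change the span by about 30% on a logarithmic scale. That would matter for a claim about a particular stress, but it does not invalidate a working range defined by repressed and derepressed states.

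One step further back is the conversion of fluorescence to MarA. Rob and SoxS also activate micF, and a saturated reporter would compress the range. Here both strains are grown identically without inducer, so the other activators should mainly supply a shared baseline, and both MarA levels lie within the responsive region. Provided the curve was measured with the same reporter under comparable conditions, a severalfold distortion is unlikely.

The measurement should show a low wild-type distribution and a clearly brighter mutant distribution, converting to about a tenfold difference in MarA. The fluorescence ratio itself need not be tenfold, because the curve is nonlinear, and plasmid copy variation will broaden both distributions. This roughly one-decade interval is a reasonable input range for the information calculation.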